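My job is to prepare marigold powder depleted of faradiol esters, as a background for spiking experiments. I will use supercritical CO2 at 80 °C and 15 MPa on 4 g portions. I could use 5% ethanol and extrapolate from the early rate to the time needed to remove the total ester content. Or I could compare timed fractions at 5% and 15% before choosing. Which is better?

The extrapolation dictates where the curve ends and fits only its speed. A wrong constraint leaks into whatever is left free. Brain perfusion imaging has this problem: assume that cerebrospinal fluid gives no signal, and its signal is credited to nearby grey matter, inflating blood flow.

My constraint would be that all the ester is available to 5% ethanol. If some is out of reach, possibly held by the matrix, I would mistake it for ester that is merely slow to emerge. I would overpredict removal, and my blank would contain analyte. At these settings, lean fluid can flatten at a much lower yield, although other labs' results vary and it sometimes nearly catches up.

I'll take the second route and check our powder. I'll collect fractions for at least an hour, twice a normal run, calibrate the detector for the dilute late ones, and fit each condition its own plateau. Only a 5% curve that keeps rising would justify extra time. Otherwise I'll use the condition with the higher plateau, and re-extract one portion at 15% to see whether more ester comes out.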